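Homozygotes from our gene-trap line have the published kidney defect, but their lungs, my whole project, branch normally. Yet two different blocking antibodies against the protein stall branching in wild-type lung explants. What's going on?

My first suspicion is that the trap isn't a null in lung. Splicing around a gene trap varies between tissues, and an alternative promoter can bypass it entirely, so the kidney defect doesn't prove your lungs lack the protein. A residual amount too small for the kidney may be enough for the lung.

Next comes compensation, since a lung that never had the protein may adapt through a paralogue, whereas acute blockade leaves no time. Third, explants may depend on the protein more than intact lungs do, having lost their circulation and surrounding tissue. Finally, the antibodies could be misleading you. Two make a shared off-target unlikely, but both could carry azide or endotoxin, or disturb tissue by clustering the protein.

The most informative experiment is to culture homozygous and wild-type littermate lungs at E11.5 to E12.5 with each antibody or a matched isotype control, counting tips blind over 48 to 72 hours. Alongside, run RT-qPCR across the insertion and on downstream exons in embryonic lung and kidney, and blot or stain for protein, ideally using an epitope downstream of the trap. Negative staining alone can miss a small amount.

If mutant lungs retain protein or correctly spliced transcript and still stall with antibody, the allele is probably leaky. You'd then want a true deletion, or a floxed allele with Shh-Cre for epithelium or Dermo1-Cre for mesenchyme. Crossing floxed males to Sox2-Cre females gives you the deletion. Breed out Cre, intercross, confirm protein loss, and compare with the trap at matched stage and background. Until you know the allele is null, report only that no branching defect was detected with it. If downstream exons are abundant without splicing across the insertion, 5′ RACE should find the alternative start.

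If mutants lack protein, branch normally and ignore the antibodies, the antibodies are specific and compensation is likely. Measure the closest paralogues and knock down the best candidate in mutant explants. If mutants branch poorly even with control antibody, culture is exposing a requirement that is masked in vivo. If they lack both protein and normal transcript yet stall only with antibody, suspect the reagents, and repeat with azide-free, low-endotoxin preparations or Fab fragments.

It's also worth counting tips in E-cadherin whole mounts from stage-matched embryos, because a modest early delay is easily missed and can disappear by birth.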